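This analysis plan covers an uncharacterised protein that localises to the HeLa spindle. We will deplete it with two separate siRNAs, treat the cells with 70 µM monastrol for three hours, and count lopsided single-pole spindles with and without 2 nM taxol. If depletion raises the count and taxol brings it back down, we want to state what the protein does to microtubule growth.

That outcome will be reported as involvement in spindle microtubule dynamics, with direction undetermined. It usually suggests a lost growth restraint, yet depleting the assembly promoter DRG1 produces it in HeLa cells too. Because results differ between labs, we will check the usual reading by comparing EB3 comet speeds in depleted and control mitotic cells. Faster comets would support faster plus-end growth without establishing the protein's own role. We will assign that role only when polymerisation and cold-stability assays with purified protein agree with spindle regrowth in cells after chilling.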